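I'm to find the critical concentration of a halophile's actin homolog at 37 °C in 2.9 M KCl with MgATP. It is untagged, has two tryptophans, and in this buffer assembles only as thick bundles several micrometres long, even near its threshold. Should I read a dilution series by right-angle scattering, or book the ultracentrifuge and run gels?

Scattering asks for more than assembly, since the product must also be optically conspicuous. Any such added demand can hide true positives. Yeast can correctly rebuild a nutritional gene and still, for unknown reasons, fail to grow on selective plates. Likewise, a haloarchaeal actin can pellet yet scatter nothing detectable until about 17.6% PEG 8000 is added, probably because small filaments need gathering together.

But that gap needs inconspicuous polymer, and mine comes only as large bundles, which scatter strongly.

So I'll take scattering, the quicker route, in the plain buffer. I'll let the series reach a plateau, subtract blanks and fit the breakpoint, keeping several concentrations below it.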